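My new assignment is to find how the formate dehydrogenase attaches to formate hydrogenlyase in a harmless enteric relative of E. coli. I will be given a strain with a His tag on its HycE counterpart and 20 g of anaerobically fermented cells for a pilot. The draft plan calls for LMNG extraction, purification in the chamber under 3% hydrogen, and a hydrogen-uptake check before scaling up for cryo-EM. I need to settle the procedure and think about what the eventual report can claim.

The atmosphere is my main decision. The E. coli complex loses essentially all FdhF under hydrogen while remaining highly active, so an uptake check could approve a useless sample. Air keeps some FdhF attached, with an impaired [NiFe] site, more membrane-arm loss and roughly 20-fold less activity. I expect something similar in this relative, but need to check.

I will split the cells into 10 g for air and 10 g for the chamber, matching lysis, time and temperature. The chamber must stay below 1 ppm oxygen, with degassed buffers equilibrated there for over 24 hours.

Both halves go into 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, plus 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors. After two passes at 1.8 kbar, I will spin at 4,000g for 15 minutes, then pellet membranes at 100,000g for an hour. Extraction takes an hour in 0.5% LMNG, with 0.005% in later buffers.

I will load a 5 mL nickel column at 50 mM imidazole, wash with six column volumes and run a gradient to 1 M, looking for the complex around 70–300 mM. Next I will concentrate to 2–4 mg/mL, gel-filter and check whether the earlier main peak carries the membrane subunits, as in E. coli. Finally I will compare uptake and the ratio of co-eluting formate dehydrogenase to tagged subunit, identifying the band by mass spectrometry.

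If the pattern carries over, I can safely write, "The subunit was retained in air and lost under hydrogen, most plausibly through weaker binding to the reduced complex." Writing "reduction releases the subunit" would overreach, as would calling the contacts native, since chamber handling or oxidative stabilization could also explain the difference.

I will scale up in air if only that half keeps the subunit, stay anaerobic if the chamber half keeps it as well, and hold off if neither does.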